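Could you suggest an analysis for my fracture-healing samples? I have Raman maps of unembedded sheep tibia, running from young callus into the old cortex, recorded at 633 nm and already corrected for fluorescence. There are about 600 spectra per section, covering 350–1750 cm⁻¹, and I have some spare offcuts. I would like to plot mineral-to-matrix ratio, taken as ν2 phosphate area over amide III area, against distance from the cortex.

Get the ν2 area by fitting four phosphate Gaussians plus one organic Gaussian near 392 cm⁻¹, and add up only the phosphate ones. Bone matrix produces a shoulder at roughly 380–410 cm⁻¹. Plain integration counts it as mineral, which flatters your young callus most and flattens the gradient. Starting the baseline on the shoulder cuts away real phosphate, and a narrower window still admits some matrix signal.

Treat these settings as starting points.

1. Cut out 375–500 cm⁻¹. If background remains, remove a straight line anchored near 370–378 and 495–505 cm⁻¹ in the uncropped spectrum. Stay clear of the shoulder and the organic band at 520–545 cm⁻¹.
2. Fit the mean spectrum with all five Gaussians kept non-negative. Restrict the organic centre to 388–397 cm⁻¹. Start the others at 420, 430, 450 and 460 cm⁻¹, capping their widths so they cannot swallow the shoulder.
3. Fit every map point, keeping centres and widths close to those values.
4. Calculate each phosphate area as 1.0645 × height × full width at half maximum. Divide their sum by the amide III area, and attach no meaning to the separate components.

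Confirm that residuals show no structure at 380–410 cm⁻¹, that different starting values give the same sum, and that the organic area follows amide III. Record the ν1 phosphate width too, since lower crystallinity raises relative ν2 area, although the effect is usually small among bones.

The approach has had little validation and no calibration against independent mineral content, so put your offcuts to use. One deproteinised with sodium hypochlorite should need just four Gaussians. One demineralised with EDTA will show the shoulder's shape, and scaling its spectrum to your amide III estimates the matrix signal still under the phosphate.

If the fits will not stabilise, integrate 410–460 cm⁻¹ above the same baseline and state that some organic bias remains.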